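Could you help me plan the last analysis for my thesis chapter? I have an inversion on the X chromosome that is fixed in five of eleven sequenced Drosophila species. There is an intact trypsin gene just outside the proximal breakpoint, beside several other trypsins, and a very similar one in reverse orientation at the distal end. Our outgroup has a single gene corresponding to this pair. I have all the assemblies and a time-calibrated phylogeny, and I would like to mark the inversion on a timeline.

Most people would align the two trypsins and turn their divergence straight into the inversion's age. That works when repair of staggered breaks produced both the copy and the inversion. Your intact genes and neighboring cluster suggest another route, in which the inversion cut through an existing array and carried one member away. The genes could then be millions of years older than the rearrangement. Your outgroup may have branched before they duplicated, and breaks between duplicates are too common to reject on parsimony.

I would proceed in this order.

1. Mark the five carriers on your phylogeny. Record the age of their common ancestor and of their split from the nearest noncarriers. This window is your main result.

2. Align the two breakpoint regions with each other and with an uninverted chromosome, keeping the noncoding sequence. Look for an arbitrary copied block with shared spacer or decayed gene pieces, which would support staggered breaks.

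3. Build a tree of the pair, the neighboring trypsins and the outgroup genes. Search the six noncarriers too. If a close one has both copies adjacent, that is strong evidence that duplication came first.

4. Estimate corrected synonymous divergence K and calculate T = K/(2r), with r about 0.011 per site per million years per lineage. Use noncoding sites if you find a duplicated segment, but exclude transposons, which have their own histories. Carry the uncertainty through.

5. If T fits the window and the structure indicates staggered breaks, plot the inversion at T. If T is clearly older, draw the inversion as a bar across the window and give the duplication its own symbol. If the structure is ambiguous, keep the bar.

6. If neither window nor structure can be resolved, write that the inversion is at most roughly T old and that the duplication may predate it.

Mention in the legend that ancestral polymorphism can put an inversion before its window, and that continued gene conversion would undermine T as a maximum. Do not scale T down by a fixed factor, because the evidence is too limited to justify one.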